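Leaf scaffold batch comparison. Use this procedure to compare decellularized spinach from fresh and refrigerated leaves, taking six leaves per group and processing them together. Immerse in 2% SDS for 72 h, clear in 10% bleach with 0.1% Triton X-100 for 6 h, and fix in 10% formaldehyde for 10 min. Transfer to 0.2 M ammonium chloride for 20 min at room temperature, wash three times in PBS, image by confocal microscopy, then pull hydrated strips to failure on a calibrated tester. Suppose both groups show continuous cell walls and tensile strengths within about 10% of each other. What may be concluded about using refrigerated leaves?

A decellularized leaf gets its strength from the cellulose-rich cell walls and the lignified vessels of its veins. SDS removes membranes and most protein, and bleach clears pigment and remaining debris, leaving that framework to carry the load. Rinse out the bleach thoroughly before the next baths, since it reacts hazardously with formaldehyde and ammonium salts. Formaldehyde mainly crosslinks protein amino groups, and ammonium chloride quenches the leftover aldehyde.

Could fixation strengthen a storage-damaged scaffold enough to hide a difference? It would have to build a new load-bearing network, but little protein remains after three days in SDS followed by bleach. Appreciable crosslinking of cellulose by formaldehyde requires acid catalysis and heat, which a ten-minute aqueous fix does not supply. Nor could it rejoin torn walls. The images and tensile values therefore reflect the scaffolds themselves.

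Refrigerated leaves, stored for the time and at the temperature tested, gave scaffolds comparable to fresh ones in wall continuity and hydrated tensile strength, and are a reasonable starting material for this procedure. Processing the groups together makes the comparison fair, and a gap of about 10% is within the variation ordinarily expected between leaves. Six leaves per group supports practical similarity, although it will not resolve small differences. Record the storage conditions with each group's mean and spread, and use that storage period as the working limit for later batches.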